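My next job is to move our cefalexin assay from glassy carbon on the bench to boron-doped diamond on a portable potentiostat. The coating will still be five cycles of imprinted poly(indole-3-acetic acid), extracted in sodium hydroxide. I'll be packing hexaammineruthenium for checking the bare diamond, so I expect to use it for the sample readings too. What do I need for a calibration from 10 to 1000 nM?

I need another bottle. Hexaammineruthenium would look convincing just after polymerization, when this film suppresses it, but after extraction it responds little, if at all, to cefalexin. Ferrocenedimethanol has the same drawback. On diamond, as on glassy carbon, only ferricyanide remains clearly hindered, so that is my probe, however odd it seems beside an acidic polymer.

For diamond, I'll grow the film between −1.6 and +1.6 V versus Ag/AgCl. Each measurement gets a new film, extracted for 30 minutes in 2 mL of stirred 0.1 M NaOH. I'll take a differential pulse reading from +0.55 to −0.30 V, incubate for 30 minutes in 2 mL of stirred standard and read again, rinsing between steps.

My plot will show the drop divided by the first reading, against log concentration. I should lose about a quarter of the peak at the bottom and two-thirds at the top. Films made without cefalexin respond too, with about a third of the slope on diamond. I'll calibrate both kinds and pack 10 mM ferricyanide in 20 mM phosphate.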